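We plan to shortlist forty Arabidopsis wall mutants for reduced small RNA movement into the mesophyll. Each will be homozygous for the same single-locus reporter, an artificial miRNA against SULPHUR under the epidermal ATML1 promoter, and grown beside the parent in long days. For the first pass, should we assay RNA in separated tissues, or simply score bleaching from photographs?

Unequal transgene copy number is the obvious worry, but your plants will all carry two copies at one locus.

A subtler issue is that colour shows an outcome without its route, so a bypass could conceal a defect. Malaria parasites, for example, withstand more of a lipid-synthesis inhibitor when plasma offers them a replacement lipid. With companion-cell SUC2 reporters, phloem delivery through primary plasmodesmata probably preserves vein halos in much that fashion.

Such masking requires another way out of the source tissue. Your RNA is made in the epidermis, which has no sieve elements and connects to the mesophyll through secondary plasmodesmata. Bleaching already depends on the crossing you care about.

Use the photographs. Divide chlorotic area by rosette area, and shortlist lines whose blades are partly regreened relative to the parent.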